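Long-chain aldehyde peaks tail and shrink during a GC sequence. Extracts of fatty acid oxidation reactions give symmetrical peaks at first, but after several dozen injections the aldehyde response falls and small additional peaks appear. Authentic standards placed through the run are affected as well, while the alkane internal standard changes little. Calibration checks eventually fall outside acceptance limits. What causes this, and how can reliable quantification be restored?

The likeliest cause is nonvolatile extract residue building up in the liner and at the column head. This creates active sites that adsorb and degrade aldehydes, giving tailing, losses and extra peaks, while the inert alkane passes through.

Fit a fresh deactivated liner, preferably without wool, replace the septum and inject a freshly made standard. If tailing persists, trim 0.5 to 1 m from the column inlet and clean or replace the inlet seal. Replace the column only if that fails. Also compare old and fresh standards on the clean system, since aldehydes can oxidize or trimerize in the autosampler. If only the old one is low, use a cooled tray and shorter batches.

To prevent recurrence, dry the extracts, avoid the protein and detergent interphase, and fit a deactivated guard column. Use the lowest inlet temperature that transfers your longest aldehyde, starting around 230 °C. Recalibrate with a deuterated or homologous aldehyde as internal standard, run a check every ten injections, and change liners before the usual failure point. Reanalyze everything since the last passing check.

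If maintenance becomes too frequent, derivatize samples and standards with PFBHA. The oximes are much more robust, but remember to sum both isomer peaks for each aldehyde.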